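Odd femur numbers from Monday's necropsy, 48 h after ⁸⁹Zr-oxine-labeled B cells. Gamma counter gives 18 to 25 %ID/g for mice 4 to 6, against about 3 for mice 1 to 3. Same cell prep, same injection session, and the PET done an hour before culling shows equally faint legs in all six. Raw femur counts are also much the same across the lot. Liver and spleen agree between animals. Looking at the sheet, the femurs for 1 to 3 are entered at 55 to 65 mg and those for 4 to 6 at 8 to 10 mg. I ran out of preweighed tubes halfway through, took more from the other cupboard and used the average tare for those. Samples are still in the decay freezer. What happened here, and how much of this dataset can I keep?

This is almost certainly a tare error, and you should be able to keep nearly everything. An adult mouse femur plausibly weighs 55 to 65 mg, but not 8 to 10. If the second batch of tubes is about 50 mg lighter than the tare you used, the femurs come out six or seven times too light and %ID/g rises by the same factor. The matching counts and PET both say that uptake was similar.

To confirm it, weigh ten empty tubes from each cupboard and compare them with the tare on the sheet. If there is no 50 mg gap, look for caps or labels included in only one weighing, or a spreadsheet formula pointing at the wrong cell.

The best repair is to recover each tube's own tare. Let the samples reach room temperature closed, wipe off condensation and weigh them. Then move each femur to a preweighed tube, and clean, dry and weigh the original. Subtract that from Monday's gross weight, which avoids any drying in the freezer, and use the direct bone weight as a check. You can do this now under your usual radioactive handling rules, or after ten half-lives, about 33 days. Put a hold note on the bag so nobody discards it. There is no need to recount.

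Mice 1 to 3, the PET and all the raw counts stand. Correct every other sample that went into the new tubes, because 50 mg is only about 5% of a whole liver but could be half a spleen, and would swamp a lymph node. Your spleens agreeing suggests they were tared properly, but check which tubes they are in.

If the weights can't be recovered, report %ID per femur for all six, provided the bones were whole, rather than borrowing masses from mice 1 to 3. Keep the original entries beside the corrections, and tare tubes individually for small tissues next time.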